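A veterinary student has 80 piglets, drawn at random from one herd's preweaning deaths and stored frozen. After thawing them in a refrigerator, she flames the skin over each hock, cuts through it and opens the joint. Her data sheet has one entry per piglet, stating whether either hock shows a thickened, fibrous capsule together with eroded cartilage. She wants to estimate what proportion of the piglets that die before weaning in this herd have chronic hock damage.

Start with the ways a positive record can arise. Let p be the true proportion of positives, and let c be the chance that bacteria carried in from the skin turn a negative into a positive. If true positives are detected, the expected recorded proportion is

q = p + (1 − p)c.

For cultures swabbed through thawed skin, c can be large, because organisms that escape a brief flame grow on the plate. One then lowers c by applying 70% alcohol and letting it dry before flaming, and gauges what remains by first swabbing an apparently healthy joint.

This student, however, records fibrosis with erosion. A capsule becomes fibrous only in a living animal, and bacteria introduced by a scalpel at necropsy cannot produce that change. Hence c = 0 and q = p.

The usual estimate follows. With x affected piglets among 80 randomly chosen ones, x is approximately binomial, so she reports x/80 with a 95% binomial confidence interval. Her preparation of the skin is adequate for this purpose, and the count needs no adjustment for it.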